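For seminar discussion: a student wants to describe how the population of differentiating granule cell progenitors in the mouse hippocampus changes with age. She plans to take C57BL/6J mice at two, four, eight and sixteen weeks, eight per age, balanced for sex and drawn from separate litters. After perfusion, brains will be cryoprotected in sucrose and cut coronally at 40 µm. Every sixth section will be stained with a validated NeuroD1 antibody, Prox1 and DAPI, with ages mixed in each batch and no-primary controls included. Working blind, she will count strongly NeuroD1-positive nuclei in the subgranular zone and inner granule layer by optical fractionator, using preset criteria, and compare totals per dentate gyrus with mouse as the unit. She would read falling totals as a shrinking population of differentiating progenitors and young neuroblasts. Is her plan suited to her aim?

A two-week-old dentate gyrus differs from an adult one in more than its progenitor numbers, so I want to check whether those differences could distort the count. It is smaller, more densely packed with young cells, and may shrink differently during processing. That would undermine densities or counts per section. The optical fractionator, however, estimates total number from known sampling fractions, so with section thickness measured as the method requires, growth and shrinkage should not create a trend. Every sixth section should also give adequate sampling at each age.

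Does the marker mean the same thing throughout? NeuroD1 is high in differentiating progenitors and early neuroblasts, but can persist weakly in older granule cells. Counting every detectable nucleus could therefore mislead, whereas she counts strongly stained nuclei within defined layers, with Prox1 supporting granule lineage. Age might affect fixation or staining intensity somewhat, but preset criteria and mixed batches limit drift, and I see no particular reason for a shift large enough to mimic the steep decline I would expect.

The anatomical boundary deserves a thought, because at two weeks the subgranular zone is still consolidating and some progenitors remain in the hilus. Excluding them could modestly understate the youngest total. That would soften a decline instead of manufacturing one, and her region is stated clearly.

Finally, I wonder whether she is claiming too much. Fewer positive cells could reflect reduced production, poorer survival or faster passage through the NeuroD1 stage. Those alternatives would matter if she inferred a rate of neurogenesis, but each still leaves fewer cells in that stage at a given moment, which is exactly what she proposes to describe. Her wording also acknowledges that the marker includes young neuroblasts.

I think the plan suits her aim, and I would go ahead as planned. I am fairly confident that falling totals would reflect a shrinking population of differentiating progenitors and young neuroblasts, with little risk that the method itself produces the fall.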